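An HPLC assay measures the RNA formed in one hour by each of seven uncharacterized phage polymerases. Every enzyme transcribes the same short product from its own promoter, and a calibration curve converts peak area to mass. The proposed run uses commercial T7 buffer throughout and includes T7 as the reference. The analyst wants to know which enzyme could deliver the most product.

Write measured mass as M = Y × f(pH), where Y is yield at optimal pH and f is the fraction attained. Single-buffer rankings reliably track Y only if the enzymes share f.

In T7 buffer, f is near 1 for T7 but can be roughly 1/6 to 1/2 for an enzyme peaking at pH 6.5. It may remain low at 7.0. Accurate chromatography cannot recover RNA that was never made.

Since f is unknown and precedents are few, transcribe at both 6.5 (MES) and 7.5 (HEPES) before eliminating anything. Then rank by max M(candidate) / max M(T7).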